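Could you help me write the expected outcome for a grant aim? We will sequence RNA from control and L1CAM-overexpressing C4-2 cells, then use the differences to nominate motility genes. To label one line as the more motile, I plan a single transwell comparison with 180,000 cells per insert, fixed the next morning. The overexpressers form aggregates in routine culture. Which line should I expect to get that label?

Expect the controls to win that assay by a wide margin. With fewer cells and a shorter incubation, however, L1CAM-overexpressing C4-2 cells outmigrate controls. Your choice of protocol could therefore flip the label, turning every candidate motility promoter into a candidate suppressor.

Settle the phenotype before interpreting the RNA. Pilot both lines to find an early time when enough cells have crossed to count. Then use 24-well, 8 µm inserts to run 2 × 10⁴ cells for that time alongside 2 × 10⁵ for 16 hours. Include controls in each arm and calculate two separate overexpresser-to-control ratios. Add single-cell tracking, because an early advantage could reflect faster attachment as well as faster movement.

In the aim, predict a ratio below one in the dense, long arm and above one in the sparse, short arm, and commit to reporting both. Describe the sequencing hits as L1CAM-associated genes, and assign a "more motile" label only when tracking supports it.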